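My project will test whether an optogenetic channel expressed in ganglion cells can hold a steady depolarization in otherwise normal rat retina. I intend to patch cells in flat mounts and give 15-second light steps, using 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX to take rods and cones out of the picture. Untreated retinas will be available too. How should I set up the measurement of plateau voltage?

Test your blockers first on the same cell types in untreated retina, with 1 μM ACET ready to add. In mouse R-cells, your mixture leaves enough OFF input to hyperpolarize the cell throughout a step and sometimes make it burst afterward. ACET takes away most of that. Such input would distort your plateau, but it is not established in rat cells, and reports vary between labs.

Record without drugs, with L-AP4, and then with all three, using your intended light intensities and some dimmer ones. Subtract baseline from the lower edge of the voltage trace over the last five seconds, and look for activity after offset. Spike counts alone can miss a small hyperpolarization. Run the steps again ten minutes later.

If healthy cells are flat, use your mixture with that wait. Otherwise, add ACET while leaving some cells in three drugs for a matching period. Trace any response that ACET leaves unchanged to another source, such as melanopsin. If the response fades only with ACET, measure your optogenetic plateaus in all four drugs.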